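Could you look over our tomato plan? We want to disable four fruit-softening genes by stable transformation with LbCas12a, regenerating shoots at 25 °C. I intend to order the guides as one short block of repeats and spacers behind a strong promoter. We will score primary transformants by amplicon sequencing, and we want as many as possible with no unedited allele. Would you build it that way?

Build a second version too, with a dedicated Pol II promoter and every crRNA between hammerhead and HDV ribozymes. In japonica rice cultured at 32 °C, this makes four-target editing almost entirely biallelic, while compact arrays with only terminal ribozymes can edit poorly despite their own strong promoter. Labs' findings vary, and the advantage isn't established for tomato or cooler culture. Transform both versions in parallel with identical spacers, then compare the share of independent lines biallelic at all four genes. Switch if the new version clearly wins, and otherwise keep yours.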